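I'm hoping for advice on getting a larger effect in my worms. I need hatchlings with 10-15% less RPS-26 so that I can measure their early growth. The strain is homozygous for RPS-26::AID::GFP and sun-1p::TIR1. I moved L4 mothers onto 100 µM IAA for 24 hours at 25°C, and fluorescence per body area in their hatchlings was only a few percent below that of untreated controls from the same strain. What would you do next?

Most people would raise the auxin concentration, and that is the right move here. A dose series is wasted when the TIR1 driver fails to affect hatchlings, as can happen with gld-1p even at 1 mM. Your strain uses sun-1p, which is active in the germline and early embryo and can lower hatchling RPS-26. You are simply below the usual working dose.

Keep the strain and compare 0, 125, 250 and 500 µM IAA, again for 24 hours from L4 at 25°C. Move 1.5- to 2-fold embryos into individual auxin-free chambers with abundant food and image them every 10 minutes. Divide background-subtracted fluorescence by area at hatching, normalize to the untreated group, and take the lowest dose that reaches your target. It will probably be near 250 µM.

At that dose, collect about 100 animals per condition across three experiments. Fit the slope of ln(volume) over roughly 2.5-6 hours after hatching, since both protein and growth largely return to normal during L1.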